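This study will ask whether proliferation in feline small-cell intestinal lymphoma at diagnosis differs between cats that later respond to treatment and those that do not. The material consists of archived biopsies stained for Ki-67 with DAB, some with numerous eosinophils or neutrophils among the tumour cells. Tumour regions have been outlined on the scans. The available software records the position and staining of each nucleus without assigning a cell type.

The primary measure will be strongly stained nuclei divided by tumour area in mm². Granulocytes can acquire faint nonspecific colour, so in this indolent tumour, accepting every brown nucleus could inflate both percentage and density. We will first inspect inflamed biopsies for such staining, then fix an intensity limit that excludes recognisable granulocytes while retaining distinctly labelled lymphoma nuclei. Weaker classes and percent positive will be secondary measures. Because intensity does not establish cell identity, we will compare scores with manual counts and repeat the analysis without markedly inflamed biopsies.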